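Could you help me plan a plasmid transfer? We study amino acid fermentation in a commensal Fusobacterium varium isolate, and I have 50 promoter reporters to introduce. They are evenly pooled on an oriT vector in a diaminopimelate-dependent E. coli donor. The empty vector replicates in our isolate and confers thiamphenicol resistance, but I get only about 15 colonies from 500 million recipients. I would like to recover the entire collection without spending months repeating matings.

Plan on a much larger mating, and test an ethanol pretreatment first. In the related F. animalis, ethanol can improve transfer around fourfold, while the familiar 42°C shock seems to offer little. The evidence covers a single strain, and useful stresses vary between organisms, so your isolate needs its own comparison.

1. Set the target. Recovering k constructs with 95% probability requires about k × ln(20k) independent transconjugants, or 345 for your pool. At your efficiency of 3 × 10^-8, that means about 12 billion untreated recipients.
2. Grow the donor with diaminopimelate (DAP) for about 9 hours. Grow several independent recipient cultures anaerobically for about 6 hours in tryptic soy broth with 5 µg/mL hemin and 1 µg/mL menadione, adjusting for your isolate's growth.
3. Collect both partners at 3,500 × g for 5 minutes and wash in antibiotic-free medium.
4. Split each recipient culture into three equal portions. Give one 12% (vol/vol) ethanol for 15 minutes, hold one at 42°C for 15 minutes, and leave one untreated. Wash all three alike, so that no ethanol reaches the donor. Take viable counts before and after treatment.
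5. Combine each portion with donor in 1 mL of supplemented broth and spin at 1,500 × g for 5 minutes.
6. Spot onto Columbia agar containing hemin, menadione and 300 µM DAP. Incubate anaerobically at 37°C for 18 to 20 hours.
7. Select anaerobically without DAP, using 5 µg/mL thiamphenicol if that suppresses your plasmid-free isolate.
8. Compare transconjugants per recipient and per mating. Choose the treatment, and then the donor-to-recipient ratio, by total yield, because cell death can inflate the per-recipient figure. If ethanol kills heavily, lower the dose or time.
9. Resize the library mating using the winning condition, with extra for siblings and uneven abundance. Genotype the colonies to confirm that all 50 reporters arrived.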